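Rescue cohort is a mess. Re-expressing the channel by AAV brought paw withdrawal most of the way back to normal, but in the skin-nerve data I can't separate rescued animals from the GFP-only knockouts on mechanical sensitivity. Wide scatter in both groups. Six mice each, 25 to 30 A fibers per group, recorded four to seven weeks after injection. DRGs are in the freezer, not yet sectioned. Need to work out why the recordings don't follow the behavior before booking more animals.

My best bet is partial transduction: a minority of rescued afferents could restore withdrawal, while your recordings mostly sample uncorrected fibers. Before booking mice:

1. Section the lumbar DRGs and stain for channel or tag alongside NF200 and CGRP. At 20% transduction, you would have recorded only five or six rescued fibers. Expression mainly in small neurons would suggest you sampled the wrong population.
2. Split the recordings by conduction velocity and adaptation, since pooling subtypes can bury a rescue. Look for a subset with wild-type responses.
3. Plot each mouse's responses against expression, behavior and weeks since injection.
4. If you compared only von Frey thresholds, a shift could hide between the widely spaced filaments. Check any indenter recordings for firing to weak steps or force at the first spike during a ramp.

If labeling is sparse, improve delivery or identify transduced fibers with an opsin. If it is widespread in A fibers, check that the channel reaches the skin and repeat the behavior blind.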